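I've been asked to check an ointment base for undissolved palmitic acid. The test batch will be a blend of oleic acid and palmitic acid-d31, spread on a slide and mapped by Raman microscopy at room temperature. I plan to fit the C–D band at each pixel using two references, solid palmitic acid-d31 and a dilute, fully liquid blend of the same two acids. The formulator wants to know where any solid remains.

Do my references have the band shapes that the sample will have? I know of a case where these acids don't. They cannot reproduce the ordered droplets in fixed HeLa cells loaded with palmitate, and for that work I would use DOPC/DPPC-d62 phospholipid mixtures. But my slide will hold the very acids I'm using as references. Solid palmitic acid is exactly what I'm looking for, and its sharp C–D band is easy to tell from the broader, higher-wavenumber band of dissolved chains.

I'll record both references at the mapping temperature with the same optics, checking between crossed polarizers that the liquid is free of crystals. I won't warm the test batch, since that could dissolve the particles. Then I'll fit 2000–2300 cm⁻¹ at each pixel as a nonnegative sum of the two spectra plus a linear baseline, and look over the residuals. Running the liquid reference through the same fit will show how much apparent solid comes from noise.

I'm keeping the two planned references and will map the solid contribution.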